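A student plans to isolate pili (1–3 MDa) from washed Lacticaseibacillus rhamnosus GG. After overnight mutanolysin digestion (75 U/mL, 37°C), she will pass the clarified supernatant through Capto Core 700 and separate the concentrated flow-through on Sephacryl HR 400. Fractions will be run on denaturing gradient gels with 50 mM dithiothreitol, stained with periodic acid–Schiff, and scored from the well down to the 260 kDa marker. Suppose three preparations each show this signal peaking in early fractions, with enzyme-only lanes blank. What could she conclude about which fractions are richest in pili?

Periodic acid–Schiff detects carbohydrate, so it can rank fractions by pilus content only if pili supply most of the stainable sugar in the scored region. The pili of this strain are glycosylated, and their covalently linked subunits survive denaturation and dithiothreitol, so they could contribute signal above 260 kDa.

However, mutanolysin releases other wall material too, and this strain carries abundant, long, galactose-rich polysaccharide. Large chains and polysaccharide-bearing wall fragments can be excluded from Capto Core 700, elute early from Sephacryl, and remain in the well or smear near the top of the gel. Every separation here depends largely on size, so this material can accompany pili throughout. Being mostly sugar, it could also stain much more strongly than an equal mass of pilus protein.

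Washing the cells does not remove wall-anchored polysaccharide. The blank enzyme lanes exclude only the enzyme preparation as the source, and co-purifying wall material would recur in all three preparations just as pili would.

She can therefore conclude that the early fractions are richest in large, stainable carbohydrate-containing material, but she cannot yet say which are richest in pili. The two peaks may or may not coincide. To choose fractions, she should immunoblot across the elution for SpaA or SpaC and locate the high-molecular-weight pilus ladder, or quantify pilin peptides by mass spectrometry.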